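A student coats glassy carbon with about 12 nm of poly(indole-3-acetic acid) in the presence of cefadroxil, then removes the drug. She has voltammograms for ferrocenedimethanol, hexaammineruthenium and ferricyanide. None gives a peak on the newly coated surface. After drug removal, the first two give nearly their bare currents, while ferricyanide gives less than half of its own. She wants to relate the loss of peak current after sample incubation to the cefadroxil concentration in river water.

As a rough model, treat the film and the ordinary electrode process as resistances in series. If B is the bare current and F is the current that the extracted film alone would allow, then

1/I₀ = 1/B + 1/F.

Suppose binding closes a fraction θ of the routes through the film. Then

1/I = 1/B + 1/[F(1 − θ)].

Define the remaining hindrance as h = 1 − I₀/B. Rearranging gives

S = (I₀ − I)/I₀ = hθ/(1 − θ + hθ).

For partial closure, S vanishes as h approaches zero. Closing half the routes gives about 0.05 when h is 0.05, but nearly 0.4 when h is 0.6. Choosing the tallest peak therefore sacrifices the response. The current before extraction appears nowhere, because it belongs to a thicker, denser film. She should choose ferricyanide, which her emptied film still impedes.

The procedure follows from this.

1. Measure bare, polymerized, extracted and rebound electrodes, with matching non-imprinted controls, so that both h and S are known.
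2. Preserve h during extraction. Start with stirred 0.1 M NaOH for 30 minutes, since methanol or longer exposure can impair rebinding. Aim for substantial but incomplete recovery.
3. Obtain I₀ in 10 mM ferricyanide in pH 7.4 phosphate buffer. Use differential pulse voltammetry from +0.55 to −0.30 V versus Ag/AgCl, with 100 mV, 50 ms pulses at 20 mV/s.
4. Let θ settle in stirred, probe-free sample for roughly 30 minutes, with equal water rinses on either side, and obtain I.
5. Select conditions by S and its excess over the control, because nonspecific adsorption also closes routes.
6. Fit S against log concentration for both film types, beginning at 10–1000 nM with a fresh film per measurement. Test blanks, spiked river water and analogues such as cefalexin.

The model does not predict h, and the probe ranking has limited support. With another thickness or charge, or no ferricyanide recovery, repeat the four measurements for every probe.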